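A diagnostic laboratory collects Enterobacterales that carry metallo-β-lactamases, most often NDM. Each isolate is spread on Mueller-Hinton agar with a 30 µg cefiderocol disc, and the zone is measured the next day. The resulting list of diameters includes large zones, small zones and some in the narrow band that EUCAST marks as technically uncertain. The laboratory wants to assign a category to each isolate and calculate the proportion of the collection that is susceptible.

A zone is an indirect measure of the minimum inhibitory concentration (MIC). Cefiderocol enters bacteria through iron transport systems, so its apparent activity depends on the iron available in the agar. Disc brands also differ. These organisms often have MICs near the breakpoint, where a modest shift changes the category. Together, these effects probably explain why susceptible isolates can give zones well below the area of technical uncertainty (ATU).

Let A, B and C be the numbers above, within and below the ATU, with total N. Let b and c be the numbers in B and C that are susceptible by MIC. Accepting the clearly susceptible zones gives:

Susceptible fraction = (A + b + c)/N.

Retesting only the ATU assumes that c is zero. Yet c can be most of C, perhaps three quarters with some materials. It must therefore be measured, which leads to this procedure.

1. Accept susceptible zones outside the ATU, and hold all others as pending. If most would be held, start with microdilution instead.
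2. Perform microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, or use a validated kit after checking EUCAST's warnings.
3. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Read the first well with a button under 1 mm or only faint haze, or follow the kit's instructions. An MIC of ≤2 mg/L is susceptible and anything higher is resistant, subject to current breakpoints.
5. Calculate the fraction and state the method.

The evidence is narrow and lacks clinical outcomes, so never substitute an assumed c. Test local isolates from all three groups both ways, stating how ATU results were counted. Matching categories divided by all isolates should reach 90%, and false resistant results divided by MIC-susceptible isolates should not exceed 3%. Also divide false susceptible results by MIC-resistant isolates to check the assumption about A. Send some discordant isolates to a reference laboratory, since kits also err.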